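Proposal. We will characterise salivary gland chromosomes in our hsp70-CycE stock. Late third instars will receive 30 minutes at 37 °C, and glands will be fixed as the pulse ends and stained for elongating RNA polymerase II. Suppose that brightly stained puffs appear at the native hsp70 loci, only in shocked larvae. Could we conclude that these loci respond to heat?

Review. Using the strongest customary treatment raises the possibility of overshoot, as when forcing peptides to assemble more strongly makes them polymerise less well. That requires the treatment to hinder something the outcome depends on. When this stock is used to synchronise replication, 37 °C delays and scatters entry, probably because ordinary transcription recovers unevenly.

Your glands, however, are fixed before recovery begins, and you are observing the heat-shock response itself. The native hsp70 genes puff and are vigorously transcribed at 37 °C, even while most others shut down. The conclusion would be sound. Keep the temperature and duration as proposed, and score against the unshocked larvae.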